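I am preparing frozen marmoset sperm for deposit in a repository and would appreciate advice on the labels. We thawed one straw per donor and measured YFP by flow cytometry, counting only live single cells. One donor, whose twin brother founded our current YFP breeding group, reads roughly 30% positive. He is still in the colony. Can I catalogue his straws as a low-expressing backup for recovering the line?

Hold that label, because his straws might not preserve the transgene at all. Marmosets acquire blood cells from their twins, and a non-carrier can give a sperm signal this large, though nobody knows how commonly.

Extract DNA from a straw. Also grow his skin fibroblasts, then deplete blood cells by freezing, thawing and at least five days of reculture. Test both by transgene PCR with a host-gene control and known positives and negatives. Deposit him as a carrier only if both are positive. Two negatives disqualify the backup, while faint or mismatched results call for retesting purified sperm.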